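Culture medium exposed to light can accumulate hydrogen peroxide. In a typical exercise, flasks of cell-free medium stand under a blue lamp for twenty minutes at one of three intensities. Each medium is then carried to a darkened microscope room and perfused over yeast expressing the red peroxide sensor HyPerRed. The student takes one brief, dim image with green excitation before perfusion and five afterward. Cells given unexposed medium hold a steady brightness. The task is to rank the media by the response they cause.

These images arise because peroxide enters the cells and oxidizes HyPerRed, making it up to about twice as bright. Brightness therefore tracks oxidation, provided that the pool of fluorescent sensor stays intact.

That condition fails when strong blue light falls on the cells for minutes. Bleaching can then pull the traces downward while peroxide rises, and they must be divided by traces from the insensitive C199S variant under matching light. In this exercise, however, the lamp shone only on cell-free medium. The sensor received six dim exposures, and the steady cells in unexposed medium show that these cost no appreciable fluorescence.

Ordinary baseline normalization is sufficient. Measure each cell's median fluorescence in every frame, and calculate f(t) = F(t)/F(before). Plot the mean and its uncertainty for each medium, including the unexposed one. Expect peroxide to lift the curve above 1, and rank the media by their rise at the same time after perfusion. Report relative responses, since these values do not give concentrations.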